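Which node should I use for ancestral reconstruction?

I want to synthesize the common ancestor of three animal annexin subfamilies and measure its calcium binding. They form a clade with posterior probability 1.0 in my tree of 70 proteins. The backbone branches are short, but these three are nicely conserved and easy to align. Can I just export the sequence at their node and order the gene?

Check first whether low divergence alone predicts that clade. Conserved subfamilies can cluster because their faster relatives were drawn elsewhere, so their exclusive ancestor may never have existed.

Rank the proteins by unique changes at almost invariant positions. Then add 100 random sequences of matching length and average composition, individually, to parsimony searches. Drop branches catching 5% or more, and redo both measures for roughly four rounds to expose moderately fast lineages. If your trio keeps scoring lowest, treat the node as unresolved and reconstruct under alternative topologies before ordering.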